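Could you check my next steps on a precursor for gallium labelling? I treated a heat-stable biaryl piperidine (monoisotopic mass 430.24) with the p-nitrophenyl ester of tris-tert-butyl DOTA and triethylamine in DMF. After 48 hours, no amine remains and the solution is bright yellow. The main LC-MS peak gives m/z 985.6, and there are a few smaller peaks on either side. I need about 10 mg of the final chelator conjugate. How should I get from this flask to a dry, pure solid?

You can proceed with an ordinary workup and deprotection. With unprotected DOTA-p-nitrophenyl ester, some conjugate can carry extra nitrophenyl groups, presumably on its free acids, and heating at 70 °C for 3 hours before purification recovers it. Your reagent has those three acids blocked as tert-butyl esters, so such adducts are not expected and there is no reason to heat.

1. Confirm the assignment. Protected DOTA adds 554.37, giving a neutral mass of 984.61, which fits your protonated ion. A sodium adduct at 1007.6 would be unsurprising. The yellow colour is consistent with the p-nitrophenolate released during coupling.
2. Evaporate the DMF under reduced pressure and dissolve the residue in dichloromethane. Wash with dilute sodium carbonate to remove most of the nitrophenol, then with brine. Keep the washes until you have checked that the product stayed in the organic layer.
3. Dry and concentrate the organic layer. If substantial impurities remain, run a short silica column in dichloromethane/methanol.
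4. Stir the residue in TFA/triisopropylsilane/water (95:2.5:2.5) at room temperature in a fume hood. These esters can be slow to cleave, so allow several hours or overnight.
5. Follow the deprotection by LC-MS. Each tert-butyl group lost removes 56.06, and the finished conjugate should give m/z 817.4. Continue until the partly protected intermediates have gone.
6. Remove the TFA and purify by C18 HPLC in water/acetonitrile with 0.1% TFA. Watch 317 nm for leftover p-nitrophenol. Use clean plasticware and high-purity water, because the chelator can now pick up stray metals.
7. Combine fractions of at least 95% purity that show no metal complexes, and freeze-dry them. Allow for TFA counterions when you calculate how much conjugate you have.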